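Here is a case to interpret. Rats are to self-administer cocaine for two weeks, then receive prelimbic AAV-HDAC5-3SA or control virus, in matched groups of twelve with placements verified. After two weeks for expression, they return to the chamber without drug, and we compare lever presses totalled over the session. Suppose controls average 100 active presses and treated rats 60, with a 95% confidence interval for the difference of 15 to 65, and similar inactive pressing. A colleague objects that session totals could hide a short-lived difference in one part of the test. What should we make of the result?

A session total adds up responding over a test in which pressing usually starts high and declines as no drug arrives. Summing can dilute a brief group difference, or cancel differences that run in opposite directions, so our colleague's objection would deserve attention if the totals had come out alike.

Here, however, we have detected a difference of 40 presses, with an interval that excludes zero. Whether those presses were lost in the first fifteen minutes or throughout the session, the treated rats still made fewer of them. Dividing the record into time bins could tell us when the gap arose, but it could not remove it, and our question concerned the overall amount of seeking. Similar inactive pressing also gives us some reassurance against a general loss of activity.

We conclude that prelimbic HDAC5-3SA reduced context-associated cocaine seeking. Our best estimate is a reduction of 40%, with the data compatible with anything from a modest to a large effect, roughly 15 to 65 fewer presses per session.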